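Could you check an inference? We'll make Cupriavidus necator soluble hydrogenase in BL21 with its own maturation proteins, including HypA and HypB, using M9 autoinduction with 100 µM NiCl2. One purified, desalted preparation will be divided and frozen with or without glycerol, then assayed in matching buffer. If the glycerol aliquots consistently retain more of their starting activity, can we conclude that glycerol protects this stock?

Your fixed nickel dose caught my eye, because a level that suits one production system can underperform in another. This enzyme may need just 1 µM and can lose activity at 25–100 µM, whereas IPTG-induced regulatory hydrogenase can gain up to 100 µM. Labs disagree, for reasons unknown, so check that range by titration whenever your question is yield.

To distort a comparison, though, culture conditions would have to differ between its arms. All your aliquots come from one preparation, so any penalty is paid before you divide it, and is already included in the starting activity.

So yes, that result would show that glycerol protects this stock. Grow it as planned, freeze several aliquots each way, and report each as a fraction of its activity before freezing.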